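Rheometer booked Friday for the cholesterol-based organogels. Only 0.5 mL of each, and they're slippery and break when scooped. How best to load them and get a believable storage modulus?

Form the gels directly on the rheometer, assuming they're thermoreversible. Use sandblasted or crosshatched 20 mm parallel plates at a 0.5 mm gap, which takes about 0.16 mL, giving two loadings with some spare.

Melt each in its sealed vial and transfer about 0.18 mL with a warm pipette onto the preheated plate. Close the gap promptly, fit a solvent trap containing the same solvent, and cool at a consistent rate, say 2 °C/min. Keep normal force near zero once it sets.

Follow gelation at 0.05% strain and 1 Hz until G′ levels off, then sweep from 0.1 to 100 rad/s. Run the destructive strain sweep last to confirm you were in the linear region. Repeat at a 0.75 mm gap, using about 0.25 mL. Agreement within roughly 20% is reassuring, while a lower modulus at the smaller gap suggests slip.

Without rough plates, attach fine solvent-resistant abrasive paper and rezero. If hot loading loses too much solvent, cast 1 mm discs in covered PTFE rings, slide them on, compress slightly and rest them for 20 minutes. Practise on your least precious gel first.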